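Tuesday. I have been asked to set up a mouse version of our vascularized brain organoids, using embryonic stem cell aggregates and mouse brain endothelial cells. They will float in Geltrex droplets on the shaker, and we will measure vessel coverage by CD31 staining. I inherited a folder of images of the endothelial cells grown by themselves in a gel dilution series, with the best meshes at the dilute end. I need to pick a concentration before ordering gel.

Vessel coverage on an organoid arises in stages. The droplet holds endothelial cells nearby, the gel degrades while the tissue expands, and the cells reach the surface, where they link up and grow inward. My inherited images capture none of that delivery, so a bare-looking well is no reason for me to reject a concentration.

I also need droplets that last through collection and shaking. With human organoids, 60% gel breaks easily, 95% gives sparse, interrupted vessels, and 80% provides networks in a manageable droplet. I will therefore begin at 80%, mixing 20 µL of Geltrex on ice with 5 µL of medium containing 50,000 cells.

That guidance rests on limited human work, and mouse tissue may grow and clear gel on another schedule. I will run 70% and 90% alongside, all at 2,000 cells per µL, with actual aggregates, transfers and shaking. I will record intact droplets, droplet area, CD31 coverage, junctions and free ends, then section for ingrowth. I will dilute only if the tissue's networks are inadequate at 80% and softer droplets hold together.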